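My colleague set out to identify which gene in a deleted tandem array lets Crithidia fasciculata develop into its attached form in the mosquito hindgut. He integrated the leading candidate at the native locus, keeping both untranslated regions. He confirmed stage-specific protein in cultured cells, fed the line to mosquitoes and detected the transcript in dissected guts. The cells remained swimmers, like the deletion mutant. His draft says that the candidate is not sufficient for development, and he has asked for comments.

The draft should currently say, "The construct did not rescue, and sufficiency is unresolved." Nobody has measured the protein in mosquitoes. Because these organisms regulate genes largely after transcription, native flanks, correct behaviour in culture and gut RNA can all coexist with undetectable protein in the gut. Support for this comes from imaging of a single Leishmania locus, so I cannot say how likely it is here.

The decisive addition is immunofluorescence on hindgut cells beside an add-back of the unrearranged array, ideally at matching copy number. He should run wild type and the deletion in the same feed, using the latter to set background, and image cultured add-back cells with unchanged settings. Incubation in sugar medium or gut homogenate cannot replace real infections.

He should identify stages by morphology and compare signal strength, location and percentage positive within each. If controls express the protein before attaching, early swimmers are especially informative, since blank add-back swimmers would point to the construct. If only attached cells express it, absence might either produce or follow the arrest. His original claim stands if protein is normal and the full array rescues.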